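A bead assay is meant to reveal which regulators free a kinase enzyme from its target. Yet once the pair is isolated, the fuel ATP separates them unaided, and the regulators look unimportant. Isolation probably removes a bound molecule, ADP, that normally delays release.

Similarly, labelling a fish retina to map its cone cells can put the density peak in the wrong place, probably because harsh processing detaches patches of cells. Each preparation seems to discard part of what it should preserve.

**Exercise**

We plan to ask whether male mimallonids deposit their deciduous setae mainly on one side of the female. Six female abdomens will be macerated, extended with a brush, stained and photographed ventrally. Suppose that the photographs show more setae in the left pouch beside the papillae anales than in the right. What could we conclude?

**Solution**

Unattached material is being counted after manipulation, which can remove it. The setae correspond to ADP, and extension to isolation. Though the evidence is limited, extension can expel most of a pouch's contents. Uneven loss could create a false bias, like the retina's misplaced peak, so these images cannot establish one-sided deposition.

ADP can be reloaded, but the original filling cannot. Photograph the retracted terminalia dorsally and ventrally before brushing or flushing, recording fullness on the animal's left and right. Extend slowly, save each side's contents separately, and photograph again. Compare the setae with the male's, inspect both pouch walls, and score sidedness from the first images.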